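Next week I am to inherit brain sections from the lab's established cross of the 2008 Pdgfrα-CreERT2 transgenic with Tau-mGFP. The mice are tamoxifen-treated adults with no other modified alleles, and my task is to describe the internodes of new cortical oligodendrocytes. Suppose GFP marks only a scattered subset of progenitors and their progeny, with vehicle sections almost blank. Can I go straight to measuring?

Calling the sparse labeling a failure would waste good sections. The pairing that defeats tracing is Tau-mGFP with the efficient 2010 Pdgfrα-CreER line, where GFP is too widespread to pick out cells. Mine come from the separate, less efficient line, so a countable subset is what I should see.

With a floxed gene, I'd worry about partial deletion and confirm numbers using the efficient driver with EdU and CC1. These mice have no deletion phenotype to dilute. I'll identify cells by PDGFRα staining and morphology and measure their internodes as usual.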